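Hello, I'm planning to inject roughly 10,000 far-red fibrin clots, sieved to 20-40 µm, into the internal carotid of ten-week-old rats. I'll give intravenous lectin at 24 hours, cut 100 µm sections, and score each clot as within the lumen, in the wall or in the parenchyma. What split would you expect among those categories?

Before thinking about the split, notice that your first look comes a full day after the trigger. Tissue goes on clearing and compensating throughout, so an endpoint can conceal a large early change. People studying gene induction run into this when a protein synthesis inhibitor suppresses a transcript that later catches up, probably through stress signalling and loss of repressors. Their late sample suggests that nothing happened.

In your case the early change is occlusion, and clot removal is what conceals it. I would expect all three categories to be about empty, tempting you to conclude that nothing lodged. Clots of this size can be undetectable anywhere in rat brain sections by 24 hours, even though fibrin in mice and beads in rats remain for days.

This rests on thin evidence, so try your batch immediately after injection and at 1, 3, 6 and 24 hours. Add a low, known number of green polystyrene beads, and drop animals with few or none. Beads without fibrin, given clots in the earliest brains, would support clearance, though it wouldn't reveal the route. Add laminin staining to define the wall, and do your scoring within the hours when clots are still abundant.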